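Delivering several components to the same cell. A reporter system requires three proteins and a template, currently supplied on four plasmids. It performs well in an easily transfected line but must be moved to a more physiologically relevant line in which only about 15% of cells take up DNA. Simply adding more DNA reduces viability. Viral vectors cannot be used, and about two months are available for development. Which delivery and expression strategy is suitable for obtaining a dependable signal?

I would make a stable pool using piggyBac or Sleeping Beauty, since selection makes 15% uptake ample.

Put the three proteins on one transposon, linked by 2A peptides under EF1α, and the template on a second with a different resistance marker. Use a separate promoter for any protein that cannot tolerate 2A remnants, and make toxic components inducible. Check the constructs in the easy line first.

Co-transfect at about 3:1 transposon to transposase, within your tolerated DNA dose. Allow three weeks for cloning and antibiotic kill curves, two for selection and two for validation, freezing stocks early.

If the template must be fresh, transfect it alone into protein-expressing cells. If the cells cannot tolerate prolonged culture, electroporate mRNAs with the template, or transfect one combined plasmid and analyse only marker-positive cells.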